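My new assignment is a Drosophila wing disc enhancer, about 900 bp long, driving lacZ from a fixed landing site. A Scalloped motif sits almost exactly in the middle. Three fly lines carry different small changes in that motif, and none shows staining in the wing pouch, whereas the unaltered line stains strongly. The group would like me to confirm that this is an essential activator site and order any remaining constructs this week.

Three agreeing mutants make an accidentally created binding site unlikely. They do not establish that the input is essential, because each might leave a broken protein assembly that disables the rest of the enhancer. An enhancer can fail with a damaged region and still function without that region. My order therefore has to include deletions.

I will request two nested deletions of the motif plus its surroundings, since removing the motif alone might be one more local injury. With a central site these must be internal, so they also change spacing, which I must remember if they fail. For comparison I want the wild type and two different full-motif substitutions of unchanged length.

Fly lines take time, so I will order inversions now too. Each flips roughly 50–80 bp around the site, in mutant and unmutated versions. A second pair with shifted breakpoints will check for junction effects.

I will stain everything together and record expressing animals out of all transgenic animals, plus pattern and intensity in each tissue.

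Loss with both substitution and deletion would support activating input, allowing for lost neighbors and altered spacing. Loss with deletion alone would point to those other changes. If neither new design reduces staining, I will seek redundant sites and retest in an active fragment lacking them.

Staining that survives deletion but not substitution would rule out the word "essential." If the inverted mutant then stains, and its unmutated partner does too, I will favor local disruption. However, the deletion may have taken out both an activator and the repressor it opposes. Before rejecting activation, particularly if flipping restores nothing, I will mutate adjacent sites singly and together with the original change. Stronger or recovered staining would suggest repression.

Nobody knows how often inversion rescues, and a loosely organized fly enhancer may not behave this way. Any conclusion about the native gene will need an endogenous edit.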